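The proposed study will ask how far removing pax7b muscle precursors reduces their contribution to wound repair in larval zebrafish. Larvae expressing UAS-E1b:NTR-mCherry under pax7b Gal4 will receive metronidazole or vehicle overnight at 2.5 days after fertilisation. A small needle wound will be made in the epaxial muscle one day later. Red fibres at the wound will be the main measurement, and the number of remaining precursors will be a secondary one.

**Primary outcome.** We will compare the number of fibres per wound carrying new, lasting label at two days. A simple red total is unsuitable, because fibres in ablated larvae redden rapidly and transiently after wounding. They may take up protein released by dying cells, or merge with damaged precursors or their fragments. Their number and duration are unknown, but ablation leaves so few new red fibres that even a handful could overstate the contribution. Neither vehicle nor unwounded controls show this labelling.

**Acquisition.** The same somites will be imaged in 3D in both arms, at constant settings, before wounding, about two hours afterwards, and on days one and two.

**Classification.** Each fibre will be traced through the series.

1. Fibres that are red before wounding, as many superficial ones can be, will be recorded as baseline.
2. Fibres that gain label after the first few hours and retain it will count as new. The vehicle arm will define the expected timing.
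3. Fibres that gain label early and lose it will be tallied as transient.
4. Fast-moving phagocytes carrying red debris will be omitted from precursor counts.

**Ambiguous label.** Real fusion also fills a fibre within minutes. Should early label persist or occur in vehicle larvae, we will check for fusion before excluding it, first trying images about every ten minutes to look for a mononucleate cell merging as the colour spreads.

**Ablation efficiency.** Intact red mononucleate precursors will be counted against vehicle controls, with the expectation that most, though not all, will be lost. A second reporter under the same driver will check for cells that the nitroreductase transgene misses.

**Reporting.** Counts will appear with and without the exclusions, whose effect on accuracy is unknown, and transient fibres will be shown separately. We will base our conclusion on the primary outcome and describe it as the labelled precursors' contribution, without equating it to total repair.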